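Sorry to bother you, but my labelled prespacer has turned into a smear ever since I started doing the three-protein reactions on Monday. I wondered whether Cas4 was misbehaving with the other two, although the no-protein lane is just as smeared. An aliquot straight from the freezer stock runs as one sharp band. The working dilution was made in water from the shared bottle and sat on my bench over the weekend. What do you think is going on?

Your working dilution has most likely been degraded by nuclease, probably from the shared water, over a weekend at room temperature. The smeared no-protein lane clears Cas4, and the sharp band shows your stock is fine.

Make a new dilution in fresh, nuclease-free 10 mM Tris pH 8, 0.1 mM EDTA, and freeze single-use aliquots away from light. Include 50 mM NaCl if it's a duplex, and re-anneal, since short duplexes can separate in plain water.

Before repeating Monday's reactions, run the old and new dilutions beside some new dilution incubated for an hour in reaction buffer at assay temperature. If only the old one smears, carry on. If the incubated sample smears too, remake the buffer. Either way, replace anything else made with that water and warn its other users.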